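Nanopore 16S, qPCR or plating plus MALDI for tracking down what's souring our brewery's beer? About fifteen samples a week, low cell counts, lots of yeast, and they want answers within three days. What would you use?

I would use qPCR after a short enrichment. It tolerates yeast background, suits fifteen samples a week and fits within three days. Choose a brewery kit covering Lactobacillus and Pediococcus, the likeliest souring organisms, ideally with the hop-resistance genes horA and horC and an internal inhibition control.

Filter 100 to 250 mL of bright beer through a 0.45 µm membrane. For yeasty samples, inoculate 10 to 25 mL directly into concentrated broth, since spinning out yeast also removes bacteria. Enrich anaerobically in NBB or MRS with beer at 28 °C for 48 hours, adding about 10 mg/L cycloheximide to suppress brewing yeast. Test before and after enrichment, as a drop of three or more cycles indicates growth. Keep negatives for a week to catch slow growers.

Plate in parallel and use MALDI to identify colonies. That often takes five to seven days, but provides isolates for strain typing to confirm the source. Reserve Nanopore 16S for sour beer that tests negative, since low counts make it vulnerable to reagent contamination. If the beer is vinegary or funky, also test for acetic acid bacteria and Brettanomyces, using aerobic culture.

Start with a spoiled package, then sample the pitching yeast, wort after the heat exchanger, fermenter, bright tank and filler. The earliest positive point tells you where to start dismantling and cleaning.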